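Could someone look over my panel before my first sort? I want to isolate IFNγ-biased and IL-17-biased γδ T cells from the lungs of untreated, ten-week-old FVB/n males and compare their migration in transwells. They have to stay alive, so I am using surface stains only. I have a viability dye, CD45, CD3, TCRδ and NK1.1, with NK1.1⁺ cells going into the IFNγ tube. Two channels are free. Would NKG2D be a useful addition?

Sorting on NK1.1 is the customary way to enrich IFNγ producers, but it relies on a C57BL/6J pattern that runs backward in your strain. In FVB/n, the marker is higher on IL-17-biased CD27⁻ cells, including Vγ6⁺ cells, the largest γδ subset in lung. Your IFNγ tube would probably fill mostly with IL-17-biased cells. NKG2D cannot rescue it, because it also favors CD27⁻ cells, on either background.

Spend the free channels on CD27 and PD-1.

1. Keep your gates through TCRδ, and exclude doublets.
2. Position the CD27 threshold using a fluorescence-minus-one sample.
3. Send CD27⁺ cells to the IFNγ tube and CD27⁻ cells to the IL-17 tube, ignoring NK1.1.
4. Inspect the first tube for likely Vγ6⁺ strays, which are CD3-bright and PD-1-high.

This difference between strains rests on little data, so check an NK1.1 versus CD27 plot, preferably with a C57BL/6J sample beside it. CD27 does not separate function perfectly either. Verify both tubes by staining spare cells for IFNγ and IL-17A following a three-hour incubation with PMA, ionomycin and brefeldin A.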